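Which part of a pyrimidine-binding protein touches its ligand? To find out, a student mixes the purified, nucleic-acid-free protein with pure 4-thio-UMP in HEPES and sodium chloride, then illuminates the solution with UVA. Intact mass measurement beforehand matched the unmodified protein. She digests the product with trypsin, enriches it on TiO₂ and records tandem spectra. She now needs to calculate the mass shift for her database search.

The shift follows from the atoms available to the reaction. When 4-thiouridine is crosslinked within RNA, it has a phosphate on either side. After nuclease P1 and TiO₂, a single nucleotide bearing two phosphates (+385.9916 Da) can then predominate, possibly through breakdown of dinucleotides.

This student's ligand is a free monophosphate. It has no neighbouring nucleotide, and neither the protein nor the buffer supplies another phosphate. The straightforward calculation therefore holds.

The monoisotopic mass of 4-thio-UMP is 340.0130 Da. Crosslinking with elimination of H₂S removes 33.9877 Da, so the shift is 340.0130 − 33.9877 = +306.0253 Da. A pilot can also test +340.0130 Da in case some products retain the sulfur.

Because the contact is unknown, she should allow any residue. Because attachment can obstruct trypsin, she should allow at least two missed cleavages. Collisions can break the nucleotide, so fragments may keep all of it, lose phosphate, keep only the base (+94.0167 Da) or lose everything. She can then locate the contact from fragment ions bracketing the modified residue.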